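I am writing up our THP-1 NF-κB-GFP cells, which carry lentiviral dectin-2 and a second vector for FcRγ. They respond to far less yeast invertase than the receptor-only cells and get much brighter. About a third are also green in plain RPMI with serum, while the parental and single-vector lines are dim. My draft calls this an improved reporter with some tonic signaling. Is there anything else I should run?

Test whether dectin-2 is detecting the cells' own glycans, since extra FcRγ makes that likelier than tonic signaling. Set up flasks with 25 mM mannose, 25 mM galactose or no addition. Give existing GFP roughly 48 hours to fade, mock-stimulate for 16 hours and run flow cytometry. If mannose alone reduces the baseline and leaves dectin-1 responses intact, write "likely self-recognition," noting that serum glycans could contribute. Withhold "improved" until you have compared channel capacity from single-cell titrations of both dectin-2 lines, because brighter, more sensitive cells can convey less information about dose.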